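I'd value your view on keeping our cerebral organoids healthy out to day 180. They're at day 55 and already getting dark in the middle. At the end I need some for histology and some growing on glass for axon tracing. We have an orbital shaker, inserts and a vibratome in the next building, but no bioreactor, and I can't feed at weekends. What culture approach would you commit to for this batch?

I'd split the batch. Keep about half intact on the shaker for axon tracing, favouring smaller ones, because slices floated for days or weeks can fail to stick to glass, and insert-grown ones may too. Slice the rest for histology in the next week or two and grow them on your inserts at the air-liquid interface. Dark centres are common by day 55 and often mean a hypoxic core, which shaking alone won't prevent as they grow.

- Embed in 3% low-melt agarose and cut at 300 µm in cold HBSS, discarding mostly necrotic slices. Carry the organoids over in warm, HEPES-buffered medium.
- Put two or three slices on each 0.4 µm six-well insert, over about 1 to 1.2 mL of Neurobasal with B27, GlutaMAX and antibiotics, keeping the tops exposed.
- Feed on Monday, Wednesday and late Friday. Daily feeding is more usual, so trial one weekend first, and use fewer slices if the medium yellows. Fill spare wells with sterile water to limit evaporation.
- Around day 170, slice the intact organoids, allow 1 to 3 hours of recovery and plate on glass coated with poly-L-ornithine and laminin, or Matrigel. Dead cores tend to drop out, leaving viable rings that sprout within about a week. Rehearse near day 100, testing insert-grown slices alongside. Sparse GFP labelling, started 48 hours before cutting, makes tracing much easier.
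- At day 180, fix the insert slices on their membranes in 4% PFA for histology.

The shaker group is also insurance against contamination. If vibratome access proves awkward, halve the histology organoids with a scalpel every three to four weeks instead, although you lose some architecture.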